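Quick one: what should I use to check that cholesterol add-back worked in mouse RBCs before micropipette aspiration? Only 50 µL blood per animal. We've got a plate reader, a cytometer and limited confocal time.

Use the plate reader with a fluorometric cholesterol oxidase assay such as Amplex Red. Your 50 µL of blood contains roughly 400 to 500 million red cells, and a few million per condition is plenty.

Split each animal's cells into sham, depleted and repleted samples. Wash three times after treatment, changing tubes for the last wash, because leftover cholesterol complex can mimic successful add-back. Count the cells, lyse about 5 million in 10 µL water, and vortex in 190 µL isopropanol. After about 30 minutes, spin out the protein, since haemoglobin interferes with the assay. Dry the supernatant, redissolve it in 200 µL reaction buffer and run 50 µL triplicates alongside identically processed standards. Read after 30 minutes at 37 °C, at about 550 nm excitation and 590 nm emission.

Look for a clear drop after depletion and a return to about 90 to 110% of that animal's sham value per cell. Assay the last wash too, to check for carryover.

If you need an answer just before aspiration, filipin staining of a fixed aliquot on the cytometer is a reasonable alternative, but it needs UV excitation and is only semiquantitative. Brightfield on the aspiration rig is enough to check cell shape.

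In human red cells, content can recover while cholesterol-rich rim domains stay missing and deformability stays poor. Mouse cells may differ, so use your confocal time to check a few animals. Label live cells with the cholesterol probe mCherry-D4 and compare rim and central domain counts with sham before calling add-back complete.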